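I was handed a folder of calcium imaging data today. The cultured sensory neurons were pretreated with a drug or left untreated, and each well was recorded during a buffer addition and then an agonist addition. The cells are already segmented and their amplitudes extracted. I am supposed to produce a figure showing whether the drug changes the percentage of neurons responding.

My instinct is to threshold at buffer mean + 3 SD, but that assumes buffer produces only noise. If the drug makes neurons fire when liquid arrives, my threshold climbs and I lose agonist responders exactly where sensitization occurred.

I'll keep that calculation per well but never let it exceed one boundary, chosen beforehand between pooled untreated buffer noise and obvious responses. I'll also tally buffer responses above that boundary as their own outcome. The evidence for this rule is narrow, so I'll rerun it with slightly higher and lower boundaries.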